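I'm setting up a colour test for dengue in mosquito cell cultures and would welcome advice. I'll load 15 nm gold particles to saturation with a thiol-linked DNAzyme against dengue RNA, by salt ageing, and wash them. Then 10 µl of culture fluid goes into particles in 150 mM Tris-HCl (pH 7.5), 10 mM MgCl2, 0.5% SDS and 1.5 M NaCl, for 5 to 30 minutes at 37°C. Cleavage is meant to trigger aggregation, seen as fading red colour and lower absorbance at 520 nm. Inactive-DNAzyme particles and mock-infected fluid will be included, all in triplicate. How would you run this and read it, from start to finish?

A dense DNA shell protects gold both sterically and electrostatically. Magnesium readily aggregates bare or sparsely coated particles, but saturated, salt-aged ones generally tolerate 10 mM, which adds little ionic strength beside 1.5 M NaCl. Your mock wells share that magnesium and will confirm stability.

Check that the washed particles are red, with a peak near 520 nm. Prewarm the buffer to keep SDS dissolved, dispense equal amounts of particles, and add 10 µl of fluid, including a known positive. Read immediately, then every five minutes to 30 minutes at 37°C. Call a sample positive when its triplicates fade and lose absorbance clearly beyond control scatter, while mock and inactive-DNAzyme wells stay red.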